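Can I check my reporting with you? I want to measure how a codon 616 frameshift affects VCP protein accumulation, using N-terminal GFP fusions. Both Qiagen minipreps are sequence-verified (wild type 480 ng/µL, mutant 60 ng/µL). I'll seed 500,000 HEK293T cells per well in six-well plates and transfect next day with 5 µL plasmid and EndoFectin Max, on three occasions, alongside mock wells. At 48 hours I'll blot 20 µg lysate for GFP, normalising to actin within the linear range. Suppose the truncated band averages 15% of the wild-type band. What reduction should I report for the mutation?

A cell in this experiment encounters whatever DNA is packaged into the complexes settling on it. In a wild-type well, 5 µL at 480 ng/µL supplies 2.4 µg. In a mutant well, 5 µL at 60 ng/µL supplies 0.3 µg. Over the first hours, cells in the mutant well therefore have one eighth as much plasmid available, and probably fewer of them take up a productive dose. For the rest of the 48 hours they transcribe from fewer templates. At lysis, expressing and untransfected cells are pooled, and all contribute actin, so neither actin normalisation nor the mock wells correct for this. Repeating the transfection reproduces the same imbalance.

To explain the result, this difference would have to lower expression about sevenfold. If expression were roughly proportional to DNA, an entirely harmless mutation would give 12.5% of the wild-type signal, very close to the observed 15%. However, expression can saturate at high doses, and a fixed amount of EndoFectin gives very different reagent-to-DNA ratios in the two wells. Dividing by the DNA input therefore cannot rescue the comparison or show that the mutant accumulates normally.

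The cell might also take up the mutant plasmid less readily for some intrinsic reason. A frameshift barely changes plasmid size or composition, however, so any such effect should be minor beside the eightfold difference in dose.

No reduction should be attributed to the mutation from these data, and in particular not 85%, because unequal DNA input could account for all of it. The experiment should be repeated with equal masses, for example 1 µg of each plasmid (2.1 µL of wild type and 16.7 µL of mutant), with matched reagent amounts and final volumes, ideally after preparing the mutant again at a comparable concentration. A co-transfected reporter would confirm similar delivery, and any reduction remaining after normalisation to it can then be reported.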